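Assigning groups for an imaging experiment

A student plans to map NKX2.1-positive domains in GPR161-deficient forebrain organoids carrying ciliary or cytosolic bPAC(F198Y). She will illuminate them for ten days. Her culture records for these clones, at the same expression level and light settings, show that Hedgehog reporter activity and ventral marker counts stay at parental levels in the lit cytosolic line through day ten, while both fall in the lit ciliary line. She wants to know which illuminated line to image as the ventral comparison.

Such domains arise because losing GPR161 releases Hedgehog signalling, and they shrink when cAMP restrains the pathway again. A strongly expressed cytosolic cyclase, lit for a long period, can do this too, so it counts as a dorsalising treatment until specificity is demonstrated at the dose and duration used. Here the student's records already provide that demonstration for the same clones, settings and ten-day period. She should therefore image the lit cytosolic line as her ventral comparison, as usual, and score it alongside the ciliary line and their dark siblings.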